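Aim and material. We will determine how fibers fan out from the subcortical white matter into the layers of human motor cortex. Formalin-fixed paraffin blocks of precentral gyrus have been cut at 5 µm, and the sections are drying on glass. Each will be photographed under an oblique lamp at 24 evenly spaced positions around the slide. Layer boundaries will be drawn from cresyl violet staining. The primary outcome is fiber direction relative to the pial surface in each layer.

Acquisition and analysis. All orientations will come from scattered light scans acquired with the paraffin still in place, with exposure set on those sections. Waxed tissue scatters strongly and yields cortical as well as white matter directions. Dewaxing first would reduce the cortical signal to noise, and cresyl violet would recover only part of it. We will therefore stain afterward and rescan solely to locate layers. Because support for this order is largely qualitative, no slide will enter xylene until its cortex shows opposed intensity peaks and directions consistent with the neighboring section.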